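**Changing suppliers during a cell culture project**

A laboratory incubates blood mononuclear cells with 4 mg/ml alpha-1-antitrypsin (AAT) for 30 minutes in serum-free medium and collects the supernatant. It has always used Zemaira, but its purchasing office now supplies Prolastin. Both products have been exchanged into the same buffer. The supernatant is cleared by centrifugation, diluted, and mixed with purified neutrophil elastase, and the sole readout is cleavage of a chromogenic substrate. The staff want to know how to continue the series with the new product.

Match the products by an ordinary elastase titration and continue the series. A switch between these brands is a serious problem when protein-free filtrates are used to suppress LPS-induced IL-1β, because that activity appears to follow the free Cys232 thiol, which is plentiful in Zemaira and scarce in Prolastin. Here, the readout is inhibition of a purified enzyme by intact AAT. This depends on the reactive center loop and does not require a free Cys232, so thiol measurements are unnecessary.

The comparison proceeds as follows.

1. Measure the protein concentration of both stocks by the same method. A 4 mg/ml solution is about 77 µM.
2. Choose an elastase concentration that gives a linear initial rate, and use one enzyme stock of known active concentration throughout.
3. Prepare replicate dilutions of each product, spanning zero to about two moles of AAT per mole of enzyme. Include blanks without enzyme.
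4. Incubate enzyme and inhibitor together for a fixed period, such as 30 minutes, at a constant temperature.
5. Add substrate, record the initial rates and subtract the blank. Divide each rate by the uninhibited rate.
6. Plot the remaining activity against the molar ratio of AAT to enzyme. Extend the descending straight portion to zero activity. The reciprocal of that intercept is the apparent active fraction, since one AAT molecule traps one enzyme molecule.
7. If the fractions agree within the assay's precision, keep the existing dose. Otherwise, multiply it by the old active fraction divided by the new one.
8. Run both products through the cell incubation with the same donors. Include untreated-cell supernatant to measure background inhibition and substrate cleavage.

If the paired supernatants agree within a tolerance chosen beforehand, adopt the new product. Record the lot and date of the change, and repeat the titration for later lots as part of routine quality control.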